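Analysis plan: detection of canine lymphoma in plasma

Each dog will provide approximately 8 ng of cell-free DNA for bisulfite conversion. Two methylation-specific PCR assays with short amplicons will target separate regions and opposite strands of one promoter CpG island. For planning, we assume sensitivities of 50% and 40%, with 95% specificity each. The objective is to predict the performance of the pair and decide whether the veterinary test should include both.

Both assays will be run on every specimen. Either amplification will make the island positive, and the stronger signal will enter any score once.

We will not assume that the better assay captures the other's detections. When tumor fragments are scarce, one region or strand can reach the reaction while another is absent, even from a uniformly methylated tumor.

Using proportions, we will calculate the independent union, U = a + b − ab, and forecast M + k(U − M), where M is the higher rate. Setting k to 0.7 allows for shared shedding and predicts 64% sensitivity. The same calculation on false positive rates predicts about 92% specificity.

This k has limited support from human urine and may not transfer to canine plasma. Dogs with abundant tumor DNA should show more overlap. We will therefore measure the combined rate C in pilot plasma, estimate k = (C − M)/(U − M), and bootstrap dogs for an interval. Retention of the second assay will depend on added detections weighed against added false positives.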